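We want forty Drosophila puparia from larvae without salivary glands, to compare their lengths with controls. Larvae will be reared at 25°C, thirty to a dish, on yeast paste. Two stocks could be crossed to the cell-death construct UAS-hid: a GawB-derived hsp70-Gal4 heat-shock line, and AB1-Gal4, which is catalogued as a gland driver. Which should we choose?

In either cross, a single expression pattern decides which cells die. A pattern named after one tissue often extends to others that nobody examined, and whatever happens to them is then credited to the named tissue. Immunologists meet this when bacterial sugar probes, meant for B cells that recognise one capsule type, also stain other B cells, probably through a general sugar-binding receptor.

Here the driver is the probe, and every cell it activates is liable to be killed. AB1-Gal4 with UAS-hid leaves no surviving larvae, probably because it also acts in vital tissues. The same is true of C147, T155 and 34B. We would get no puparia, and might wrongly decide that the glands are indispensable.

Choose hsp70-Gal4, and give no heat shock. This particular construct happens to be constitutively active in the glands throughout larval life. Confirm with UAS-nuclear-GFP that only the glands fluoresce in each instar, then cross to a stock carrying both hid and the reporter. Stay below 30°C even during handling, since heat can induce Gal4 throughout the body. Supply fresh, moist paste of roughly equal parts dry yeast and water, and verify that the glands are missing, using reporter-only larvae for comparison.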